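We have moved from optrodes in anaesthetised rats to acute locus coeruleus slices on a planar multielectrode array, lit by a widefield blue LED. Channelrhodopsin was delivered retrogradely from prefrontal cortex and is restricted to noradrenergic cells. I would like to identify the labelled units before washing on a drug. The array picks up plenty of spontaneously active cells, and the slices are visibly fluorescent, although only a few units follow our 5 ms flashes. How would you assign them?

Lengthen the light. Weak photocurrents charge these neurons too slowly for 5 ms flashes, whatever electrode you use. Because labelled noradrenergic cells seem to inhibit unlabelled ones, slow excitation should count as a tag.

Deliver ten to twenty 1 s pulses, 15–20 s apart. Accept units that consistently fire more than in the preceding second (paired permutation test, p < 0.01) with unchanged waveforms, regardless of latency or jitter. Labs do not all find the same thing, so check in spare slices that slow responses survive blockade of excitatory synaptic transmission.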